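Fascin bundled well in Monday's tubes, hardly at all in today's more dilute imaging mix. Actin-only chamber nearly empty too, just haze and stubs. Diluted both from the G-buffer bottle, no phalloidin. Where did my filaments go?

They almost certainly depolymerized. G-buffer dilutes away the salt and magnesium that keep actin assembled, and imaging concentrations are near the critical concentration (about 0.1 µM) even with salt. The haze is labelled monomer and the stubs are remnants. Since the actin-only chamber failed too, there's no reason to blame the fascin.

For the next attempt:

1. Polymerize 5 to 10 µM actin for an hour at room temperature in F-buffer (10 mM imidazole pH 7.0, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP and 1 mM DTT).
2. Add equimolar phalloidin and leave it for at least 30 minutes.
3. Form bundles at Monday's concentrations.
4. Just before imaging, dilute to 20 to 100 nM actin in F-buffer, using a cut tip to limit shearing. For the bundles, keep about 0.25 to 0.5 µM fascin in the diluent and washes, because it dissociates on dilution.

If you need to avoid phalloidin, keep 0.5 to 1 µM actin in F-buffer and use TIRF to cut the background.

To confirm, dilute the same unstabilized stock to 1 µM in each buffer and compare after 15 minutes. Long filaments should survive in F-buffer. If both chambers look empty, focus above the glass. Floating filaments need about 0.25% methylcellulose to hold them near the surface, while none anywhere calls for fresh actin.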